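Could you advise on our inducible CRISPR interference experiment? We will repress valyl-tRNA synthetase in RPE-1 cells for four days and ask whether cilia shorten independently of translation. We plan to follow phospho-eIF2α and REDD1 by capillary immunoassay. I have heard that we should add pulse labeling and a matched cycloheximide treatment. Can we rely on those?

Without labeling, you could miss a severe defect. In U2OS cells, three days of glutaminyl-tRNA synthetase knockdown removes about 70% of synthesis while both your markers look normal. I would not be surprised by the same in your system.

Labeling measures synthesis directly, although reduced uptake might overstate a loss. The drug comparison is a reasonable control, but a match would only make translation a plausible explanation.

1. On day four, give repressed and non-targeting cells [³⁵S]methionine/cysteine for two hours in complete medium with serum. Pretreat background wells with 100 µM cycloheximide for 30 minutes.
2. Count acid-precipitable label per cell, subtract background, and compare the two groups.
3. If incorporation drops, titrate cycloheximide to a similar deficit over four days, with fresh drug and medium daily. Measure cilia, then repeat with lactimidomycin.

Cilia that keep their length under both drugs would argue against a general shortage of new protein as the cause. Start with the labeling, and let it decide whether you need the drug arms.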